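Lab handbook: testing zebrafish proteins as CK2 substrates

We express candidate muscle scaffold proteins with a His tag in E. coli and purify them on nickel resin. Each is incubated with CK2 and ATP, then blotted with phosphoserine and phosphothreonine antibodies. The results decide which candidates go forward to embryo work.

1. Blot the untreated preparation and search it by mass spectrometry for phosphoserine, phosphothreonine and phosphotyrosine. E. coli has its own kinases, so even a protein without a kinase domain can arrive phosphorylated. How often is unknown. If yours gives no signal, ordinary controls suffice.
2. Use that batch throughout, because another may carry different amounts of phosphate.
3. Run the complete reaction beside no-kinase, inactive-kinase, no-ATP and no-substrate controls. A band alone cannot show who added the phosphate.
4. For each band, divide unsaturated phospho-signal by substrate amount, then subtract the no-kinase value. This is the decisive step. Accept only a reproducible increase that needs ATP and active CK2.
5. If you pretreat with phosphatase, blot again, since real phosphate can survive. Remove or inhibit the enzyme before adding CK2.
6. If background is strong, use gamma-labelled radioactive ATP, which reveals only new phosphate.
7. Map treated and untreated samples together, crediting CK2 only with sites that appear or increase.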